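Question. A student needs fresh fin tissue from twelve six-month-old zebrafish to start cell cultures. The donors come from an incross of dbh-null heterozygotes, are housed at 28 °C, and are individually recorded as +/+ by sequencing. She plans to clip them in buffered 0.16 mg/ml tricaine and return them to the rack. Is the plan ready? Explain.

Model answer. A routine dose is being applied to members of a mutant family, and such a dose can selectively kill relatives whose tolerance differs. In a dbh incross, the adult homozygotes often die after 0.16 mg/ml tricaine, although they survive 0.08 mg/ml. The mechanism is unknown, and ungenotyped siblings must all receive the lower dose because any one could be homozygous.

That rule depends on uncertainty about genotype, which sequencing has removed. These twelve are wild type, whatever their parents carried, and known wild types can have the normal dose. She should proceed at 0.16 mg/ml, clip when each fish ignores a gentle pinch, and let it recover in fresh system water.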